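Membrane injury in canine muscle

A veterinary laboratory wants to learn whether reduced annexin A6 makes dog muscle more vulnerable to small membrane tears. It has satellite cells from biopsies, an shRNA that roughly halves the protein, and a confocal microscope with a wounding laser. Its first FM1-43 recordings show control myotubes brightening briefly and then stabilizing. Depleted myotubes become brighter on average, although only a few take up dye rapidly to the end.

A few minutes of fluorescence may not reveal whether a cell will recover. When depletion is incomplete, as many as half the myotubes can show gradual rises or high plateaus that fit neither success nor failure. A tally of dramatic failures can thus make a serious defect look mild.

The remedy is to follow identified cells for longer. Seed on grid-etched glass and introduce the shRNA some eight hours after differentiation begins, because annexin-deficient myoblasts may fuse poorly. Record the position and appearance of every target, then wound it in 2 mM calcium at a dose most controls withstand. One hour later, mark it present or absent. The loss fraction is the number absent divided by the total wounded, with no exclusions for unclear traces. Compare it with scrambled controls, and present the dye results beside it.

Evidence across laboratories is inconsistent, so each new system needs validation. Unwounded neighbors should persist in both groups, retained cells should be viable on staining, and unmistakable dye failures should predict detachment.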